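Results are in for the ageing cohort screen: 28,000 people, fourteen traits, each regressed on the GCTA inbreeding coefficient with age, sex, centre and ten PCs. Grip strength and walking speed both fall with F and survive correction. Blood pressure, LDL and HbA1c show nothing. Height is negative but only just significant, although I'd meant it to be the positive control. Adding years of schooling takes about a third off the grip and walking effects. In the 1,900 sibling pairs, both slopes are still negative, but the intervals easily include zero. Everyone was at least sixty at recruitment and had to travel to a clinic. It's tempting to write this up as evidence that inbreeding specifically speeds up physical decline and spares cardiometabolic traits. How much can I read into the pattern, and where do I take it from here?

You can report that higher F is associated with poorer physical function, but neither faster decline nor cardiometabolic sparing follows. One visit cannot separate decline from lifelong weakness, and the null traits may simply have smaller effects. Your marginal height result suggests limited power, possibly made worse by your measure of F.

The schooling adjustment could reflect social confounding or mediation, since inbreeding may itself affect education. The siblings differ too little in F to settle that, so their intervals are no evidence against an effect.

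I would proceed in this order:

1. Rerun all fourteen traits with F_ROH, the fraction of the autosomes in runs of homozygosity over 1.5 Mb, using directly genotyped SNPs. The recessive variants responsible appear to be mostly rare, so chance homozygosity at common SNPs adds noise to GCTA's F and can shrink slopes, especially in outbred cohorts. This may not hold everywhere, so fit both measures together and see which carries the effect. For height, expect roughly 0.2 SD lost in children of first cousins.
2. Check who drives the slopes by dropping people with F_ROH above about 0.03. If a few families or one community carry the result, confounding is a bigger concern. Add birthplace and childhood circumstances if available.
3. Fit grip and walking speed with and without height, as both depend on body size.
4. Correct for treatment, which can mask effects at this age. The usual adjustments are adding 15/10 mmHg to treated blood pressure and dividing treated LDL by 0.7. For HbA1c, also analyse diabetes status.
5. Test specificity directly by comparing standardised slopes between the trait groups, bootstrapping by family. Call this exploratory, since the results suggested the grouping.
6. Weight for participation if you have population data. Requiring survival and travel probably weakens the effects, and could hide cardiometabolic harm in particular.
7. Test F by time in repeat measurements, allowing for dropout. Failing that, compare with a younger cohort, where a similar deficit would favour a lifelong effect.

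For now, I would write: "Homozygosity was associated with lower grip strength and walking speed in older clinic attendees, with no detectable association with blood pressure, LDL or HbA1c."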